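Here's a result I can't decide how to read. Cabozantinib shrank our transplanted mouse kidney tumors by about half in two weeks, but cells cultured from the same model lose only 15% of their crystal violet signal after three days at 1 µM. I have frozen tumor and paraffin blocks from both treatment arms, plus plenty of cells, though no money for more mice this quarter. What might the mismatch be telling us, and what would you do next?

The likeliest reading is that cabozantinib is acting on the tumor's blood supply. It potently inhibits VEGFR2, and kidney tumors often depend heavily on their vessels, so shrinkage with little effect in culture makes sense.

Next most likely is that the cells depend on MET or AXL only in vivo, where stroma supplies HGF and GAS6. An immune contribution is also possible if the hosts were immunocompetent.

I'd start with the blocks, staining both arms for CD31, Ki-67 and cleaved caspase-3, plus an H&E. Score vessels blind, in viable regions. Fewer vessels, with death concentrated away from the survivors, would support a vascular effect. Reduced proliferation around intact vessels would favor direct action. Add CD8 and F4/80 if immunity is in play.

Then blot the frozen tumors for phospho-MET, phospho-AXL and their totals, remembering that suppression shows the drug reached its targets without proving dependence. In culture, run 0.01 to 3 µM in low serum, with and without 50 ng/mL HGF, and confirm that phospho-MET falls. Include a 10 to 14 day colony assay, since three days can miss slow effects, especially if controls reach confluence.

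If the cells keep growing with MET shut off and the tumors have lost vessels, you have a good, though correlative, case for an antiangiogenic mechanism without more mice.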